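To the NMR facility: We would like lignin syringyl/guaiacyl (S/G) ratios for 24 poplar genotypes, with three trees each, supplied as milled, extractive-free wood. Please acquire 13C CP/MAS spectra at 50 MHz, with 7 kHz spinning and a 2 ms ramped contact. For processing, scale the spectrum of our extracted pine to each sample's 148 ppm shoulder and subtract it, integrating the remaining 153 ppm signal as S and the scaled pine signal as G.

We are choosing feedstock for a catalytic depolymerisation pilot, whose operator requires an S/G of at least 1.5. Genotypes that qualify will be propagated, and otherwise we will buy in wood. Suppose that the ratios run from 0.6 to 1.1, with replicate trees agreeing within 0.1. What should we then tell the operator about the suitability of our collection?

A range of 0.6 to 1.1 surprises me for poplar, whose lignin is usually richer in S than G. With all 24 genotypes coming out low, I would look for a shared bias before rejecting the trees.

Spinning sidebands are an unlikely cause, because 7 kHz at 50 MHz puts them 140 ppm from their parents, so those from the strong carbohydrate signals miss this region. Extraction should have removed most interfering phenolics. Cross-polarisation is not strictly quantitative, but both signals come from similar unprotonated aromatic carbons, and I would not expect a twofold distortion with a 2 ms ramp.

The subtraction worries me much more. Syringyl carbons 3 and 5 appear near 153 ppm when the oxygen at position 4 is etherified. When that position is a free phenol, they move to about 148 ppm, on top of the guaiacyl signal. Scaling pine to that shoulder therefore counts phenolic S as G. Pine also has intensity near 153 ppm, so subtracting too much removes some genuine etherified S. Both errors lower the ratio.

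The effect could easily change your decision. As an illustration, wood with 60 S units and 40 G units just meets the specification. If nine of those S units are phenolic, the method reports 51 over 49, or about 1.0, even before oversubtraction. Agreement within 0.1 does not reassure me, since replicate trees would share the bias. Nor can I apply one correction factor, because the phenolic fraction may differ among genotypes and alter their ranking.

I expect this processing to underestimate S/G, although results on that bias differ between laboratories. I think it likely that some genotypes qualify, though these spectra cannot say which. Thioacidolysis would distinguish S from G as separate chromatographic products. It samples units released by ether cleavage and tends to favour S, so the operator should first agree that it matches the basis of the 1.5 limit.

I would tell the operator that suitability is not yet established, and that we will measure the existing milled samples by thioacidolysis before choosing between propagation and buying in wood.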